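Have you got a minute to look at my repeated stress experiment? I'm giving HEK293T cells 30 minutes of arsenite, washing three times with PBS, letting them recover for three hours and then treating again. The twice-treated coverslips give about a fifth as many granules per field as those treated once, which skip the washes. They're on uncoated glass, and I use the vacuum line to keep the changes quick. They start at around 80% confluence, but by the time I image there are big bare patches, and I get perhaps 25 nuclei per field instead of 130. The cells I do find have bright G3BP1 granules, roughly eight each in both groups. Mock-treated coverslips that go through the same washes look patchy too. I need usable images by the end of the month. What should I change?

You're washing the cells off. Nuclei and granules per field both fall about fivefold, while granules per cell are unchanged, and the patchy mocks point to handling. HEK293T cells grip bare glass poorly, so I'd make these changes together:

1. Coat the coverslips with 0.1 mg/mL poly-D-lysine for an hour at room temperature, rinse three times with sterile water and let them dry.
2. Seed about 48 hours ahead, aiming for 60 to 70% confluence at treatment, since dense cells peel off in sheets.
3. Replace the vacuum with a P1000. Remove and add liquid slowly at the wall, one well at a time, leaving a thin film over the cells.
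4. Replace the PBS washes with two washes in warm complete medium, then add recovery medium. Cold or calcium-free PBS loosens these cells.
5. Fix without a rinse by adding an equal volume of warm 8% PFA to the medium for 15 minutes, and keep the staining washes gentle.

Give every group the same washes, including the once-treated cells. Report granules per cell and percent positive cells, with nuclei per field as a retention check. Also fix one coverslip at the end of recovery to confirm that the gentler washout lets the first granules dissolve.

This week, run a pilot on coated glass with unwashed, mock-washed and twice-treated cells. If the washed groups retain roughly 80% or more of the unwashed count, go ahead with your replicates. If the mocks still lift, try fibronectin at about 10 µg/mL or coated glass-bottom dishes. If only the twice-treated cells lift, try halving the arsenite dose and check that granules still form.

U2OS cells tolerate washing much better, so if the cell line is negotiable, thaw a vial now as insurance for your deadline.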